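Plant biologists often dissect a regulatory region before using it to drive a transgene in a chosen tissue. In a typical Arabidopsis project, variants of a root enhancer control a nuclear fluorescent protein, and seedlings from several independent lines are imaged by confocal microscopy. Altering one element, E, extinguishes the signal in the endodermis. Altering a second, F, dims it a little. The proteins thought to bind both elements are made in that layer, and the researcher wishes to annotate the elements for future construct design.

Make lines with E and F altered together before annotating either element. The obvious reading, a strong positive element and a weak one, may be wrong on both counts. F could be a powerful silencing element that E normally holds in check. Its strength would then show only after E was lost, and removing it as well would bring the fluorescence back. Knocking out E's binding protein would not distinguish these possibilities, since both predict a dark endodermis.

Begin by checking the substitutions against overlapping predicted and footprinted sites. If other elements also had little effect alone, pair them with E too, starting with those for known repressors present in the endodermis.

Grow and image the intact, single-mutant and double-mutant lines together. Score each cell layer separately, dividing reporter intensity by that of a reference marker in another channel. Do not scale each root to its brightest nucleus, which would hide overall shifts.

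Next, subtract the intact value from the F mutant value, and the E mutant value from the double mutant value.

| First difference | Second difference | Interpretation |
|---|---|---|
| Near zero or slightly negative | Clearly positive | E blocks repression through F and might also activate. |
| Positive | Positive | F mediates ordinary repression opposing activation through E. |
| Any | No rescue | E plausibly activates but could block an untested repressor. |
| Any | Not measured | Both roles remain unresolved. |

To check directness, induce F's candidate protein in part of the expressing tissue with all four reporters. For each root, subtract the normalized signal in unexposed cells from that in exposed cells, and compare these differences with control roots by a rank test. Blocked repression predicts a response that appears without E, wherever signal remains to be lost, and disappears without both elements. A response surviving the loss of F is probably indirect.

If the rescued domain is wider than normal, suspect damage to another repressor's site. Give little weight to slight dimming, which can depend on the fragment cloned. Evidence for this behavior comes from one fly enhancer and does not establish its frequency in plants. Annotate the DNA elements, and name proteins only with independent support.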